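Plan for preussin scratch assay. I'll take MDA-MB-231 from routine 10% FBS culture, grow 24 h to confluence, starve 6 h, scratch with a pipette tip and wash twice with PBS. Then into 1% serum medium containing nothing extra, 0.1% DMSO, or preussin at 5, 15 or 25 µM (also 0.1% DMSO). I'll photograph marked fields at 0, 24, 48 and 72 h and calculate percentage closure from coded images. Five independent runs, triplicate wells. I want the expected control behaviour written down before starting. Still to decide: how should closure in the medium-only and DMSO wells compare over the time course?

Consider what a cell at the wound edge goes through. It leaves 10% serum, spends six hours starved, loses its neighbours to the tip, is rinsed twice and then receives 1% serum. Over the next few hours it spreads into the gap and begins crawling. MDA-MB-231 cells remain motile in low serum, often moving individually, and their division slows without stopping. Cells in both control groups share all of this, including the brief cooling at each photograph.

The only difference is 0.1% DMSO, about 14 mM, which crosses the membrane and equilibrates within minutes. Could a serum-deprived cell be more sensitive to it over three days? Possibly a little, but clear effects on growth and movement generally need several times that concentration, often around 1%. I would roughly expect any difference in closure to be a few percentage points at most, smaller than the variation from scratch width.

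By 48 to 72 hours, the cell is in partly spent medium and may have met cells from the opposite edge. Slowing and residual division will then influence closure, but equally in both controls. Once the gaps close, agreement becomes automatic, so 24 hours, and 48 if gaps remain, will be your most informative comparisons.

I would write down that medium-only and 0.1% DMSO wells should show essentially overlapping closure curves, with no meaningful difference at any time point. Both should rise from zero, usually fastest in the first 24 hours, and reach substantial or complete closure by 48 to 72 hours, depending on the starting width. Use the DMSO wells as the reference for preussin, and the medium-only wells to confirm that the vehicle had no appreciable effect.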